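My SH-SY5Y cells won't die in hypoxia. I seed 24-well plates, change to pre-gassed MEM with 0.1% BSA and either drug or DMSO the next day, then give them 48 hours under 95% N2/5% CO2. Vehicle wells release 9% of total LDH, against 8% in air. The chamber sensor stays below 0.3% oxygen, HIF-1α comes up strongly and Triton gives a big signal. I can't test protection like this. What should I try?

My best bet is the switch to serum-free medium, since your sensor and HIF-1α indicate real hypoxia. Serum-starved neuroblastoma cells can resist hypoxia, probably because they spend less ATP making protein and get by on glycolysis.

Try pre-gassed MEM with 10% FBS at 48 and 72 hours. Run your BSA medium alongside, since serum's effect varies between lines and reverses in some non-neuronal ones. Serum contains LDH, so give each condition its own cell-free blanks, Triton wells and air controls.

If that fails, glucose may be keeping them alive. Wash twice and switch to pre-gassed, glucose-free, pyruvate-free DMEM with your 0.1% BSA. Compare 0, 1 and 5.5 mM glucose at 4, 8, 16 and 24 hours, with matched air controls and a separately gassed plate per time point. Aim for 30 to 50% LDH release with little rise in air.

If release stays low, consider these next:

- Injury may need longer to reach membrane rupture. Restore glucose and air for 24 hours, counting LDH from both periods.
- LDH may be underreporting death. Check with propidium iodide, and incubate cell lysate in the chamber to test for lost activity, which fresh Triton lysis won't reveal.
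- The cultures may be too resistant. Differentiate with 10 µM retinoic acid followed by BDNF and retest, or move to primary cortical neurons, which are much more sensitive.

If you need hypoxia without glucose withdrawal, try near-confluent cells in 300 µl for 72 hours, accepting that nutrient depletion and acidosis will contribute. Include DMSO-free wells and keep vehicle at or below 0.1%, since it can protect.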